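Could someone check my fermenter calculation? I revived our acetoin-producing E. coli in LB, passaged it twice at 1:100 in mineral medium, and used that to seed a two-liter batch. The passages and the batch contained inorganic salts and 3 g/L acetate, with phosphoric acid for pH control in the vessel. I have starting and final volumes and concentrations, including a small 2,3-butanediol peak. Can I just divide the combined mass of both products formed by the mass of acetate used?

A hasty correction for the LB would understate your yield, because practically none of it reached the fermenter. Your calculation is right.

Rich ingredients matter when they are present during production. At 5–10 g/L, yeast extract can account for almost all the diol in an acetate culture. A matched culture lacking acetate reveals this, and the remedy is to move to defined medium with vitamins and one dose of roughly 0.9 g/L aspartate.

Your two passages, however, diluted the LB ten-thousandfold before you even seeded the vessel. Acetate was the only meaningful source of organic carbon, and your strain managed on it, so you need neither a background correction nor a different recipe.

Multiply each concentration by the volume at that time, allowing for any sizable samples removed. Add the grams of acetoin and butanediol gained, and divide by the grams of acetate lost. Keep that small peak in the sum, since the balance between the products shifts. Expect an answer well under the stoichiometric limit of about 0.37 g/g.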